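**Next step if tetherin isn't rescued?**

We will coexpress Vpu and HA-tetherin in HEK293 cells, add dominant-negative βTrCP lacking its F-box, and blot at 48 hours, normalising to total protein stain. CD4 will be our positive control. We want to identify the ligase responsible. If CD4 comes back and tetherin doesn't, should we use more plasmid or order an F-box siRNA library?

**Accepted answer:** Unequal loading is already covered by your stain. Both of your options, though, assume that enough of a blocking fragment must reveal any dependence. A fragment isn't equivalent to an absent protein, and its effects can differ among that protein's clients.

With CD4 as your reassurance, you could abandon the right ligase for tetherin. F-box-deleted βTrCP can give a complete false negative beside a successful control, and extra doses or repeats don't cure it. The explanation remains open.

First try MLN4924 and dominant-negative Cullin1, since rescue by both implicates an SCF ligase. Then delete βTrCP1 and βTrCP2 together, because knockdown may leave enough to work. Verify each allele and reintroduce the paralogs one at a time, expecting βTrCP2 to matter most for Vpu. Measure surface tetherin as well as total.

In all lines, compare Vpu with its ligase-binding serine mutant. The difference should close in the knockout and reopen with add-back. If it persists, remember that this mutant can also lose contact with the clathrin adaptors AP-1 and AP-2.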